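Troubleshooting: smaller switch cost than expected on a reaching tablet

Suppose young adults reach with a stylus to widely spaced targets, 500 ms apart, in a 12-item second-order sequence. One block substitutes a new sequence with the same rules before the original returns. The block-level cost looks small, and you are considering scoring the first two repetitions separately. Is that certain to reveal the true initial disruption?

No. Separate scoring is unvalidated, and short windows are noisy and may include surprise and some adaptation. Without it, though, any recovery within the block dilutes the initial cost. Anticipatory gaze can start shifting within about two or three repetitions, although the resulting reaction time bias, if any, is of unknown size.

Keep the block score and plot median correct reaction time by repetition, including the return block. If early reaches are clearly slower, subtract the last training block's first two repetitions from the first two transfer repetitions. Check split-half reliability and report both scores.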